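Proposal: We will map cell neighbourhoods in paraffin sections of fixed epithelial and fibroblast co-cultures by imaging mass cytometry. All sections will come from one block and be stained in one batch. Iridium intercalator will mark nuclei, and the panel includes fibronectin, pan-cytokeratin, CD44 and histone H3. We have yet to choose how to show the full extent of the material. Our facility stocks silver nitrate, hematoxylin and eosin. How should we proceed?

Review: Batch variation would be the customary objection, but a single block and staining run largely answer it. I am more concerned that the open choice may put a further reagent onto an already stained section. A vacant detection channel does not make a stain compatible with its companions, and material that they deposit together contaminates each one's image.

Your neighbourhoods are built from nuclear positions, so false iridium objects would insert nonexistent cells between true neighbours.

Please exclude silver nitrate explicitly. After iridium intercalator it can form flakes containing both metals, even at 10 µM, through a process that remains unexplained. Dropping its channel later will not clean the nuclear image. Hematoxylin and eosin cannot be used afterward where the laser has removed the material, but your panel already offers an outline. Normalise fibronectin, pan-cytokeratin and CD44 to their respective 0.5th and 99.5th percentiles, clip at zero and one, and average the well-stained channels. Verify iridium against histone H3, then pair it with this composite for segmentation.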